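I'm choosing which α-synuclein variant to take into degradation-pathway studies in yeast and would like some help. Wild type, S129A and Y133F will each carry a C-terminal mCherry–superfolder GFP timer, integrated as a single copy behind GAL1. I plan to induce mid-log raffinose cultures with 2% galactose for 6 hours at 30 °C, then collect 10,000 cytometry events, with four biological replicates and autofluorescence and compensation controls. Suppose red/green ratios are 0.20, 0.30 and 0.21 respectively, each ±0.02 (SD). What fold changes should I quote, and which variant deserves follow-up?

Superfolder GFP becomes fluorescent within minutes, whereas mCherry matures much more slowly, so a higher red/green ratio indicates an older pool of protein. With identical induction times, that usually means slower removal.

Growth also keeps the pool young, which makes α-synuclein toxicity worth considering: a variant that stalled division could look more stable. However, marked growth inhibition in yeast generally requires multiple integrated copies or a high-copy plasmid. A single GAL1-driven copy is normally well tolerated, and your six-hour induction spans only roughly two or three doublings. All three strains also share the tag and promoter. S129A would need a substantial growth defect of its own to raise the ratio by half, which is unlikely at this dose.

With four replicates and an SD of 0.02, each mean has a standard error of 0.01. The S129A increase of 0.10 is about seven times the standard error of the difference, while the Y133F increase of 0.01 is within noise. These are changes in timer ratio, which does not scale directly with half-life.

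Quote 1.5-fold relative to wild type for S129A (95% confidence interval roughly 1.3 to 1.7) and 1.05-fold for Y133F (roughly 0.9 to 1.2, no detectable change). Take S129A into the degradation-pathway studies, as its older protein pool points to slower turnover.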